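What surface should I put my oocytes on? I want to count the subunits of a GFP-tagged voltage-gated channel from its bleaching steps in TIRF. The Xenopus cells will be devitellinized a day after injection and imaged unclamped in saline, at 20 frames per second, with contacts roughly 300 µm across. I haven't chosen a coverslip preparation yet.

A broad contact between naked membrane and glass leaves only a sliver of solution to carry current. When an experimenter steps the voltage, that patch catches up slowly and its channels seem sluggish, which is why such recordings use a conductive cushion of polyethylenimine.

That error requires a changing voltage for the patch to fall behind. You're imposing none, and your steps come from light destroying fluorophores. Close contact actually helps, by placing the channels in the brightest part of the field.

Use ordinary uncoated coverslips matched to your objective, cleaned thoroughly and rinsed well. Shrink each oocyte in hypertonic solution, peel it, let it settle directly on the glass, and count steps in stationary, well-separated spots.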